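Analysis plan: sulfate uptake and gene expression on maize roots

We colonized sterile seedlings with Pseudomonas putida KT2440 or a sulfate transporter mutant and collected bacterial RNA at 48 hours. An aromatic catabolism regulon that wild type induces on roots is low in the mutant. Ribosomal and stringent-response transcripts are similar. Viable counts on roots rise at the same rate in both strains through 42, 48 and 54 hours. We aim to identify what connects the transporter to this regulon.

Low expression can mimic specific repression when a mutant has become quiescent and cannot induce genes at all, even with normal ribosomal transcripts. Here the mutant multiplies as fast as wild type across the sampling time, so that explanation is unlikely and an unrelated inducible reporter is unnecessary.

We will proceed with standard differential expression analysis across biological replicates, confirm representative targets by RT-qPCR and complement the transporter. We will then delete the regulon's regulator in both backgrounds to test whether the difference depends on it, and check whether the strains occupy different root zones.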